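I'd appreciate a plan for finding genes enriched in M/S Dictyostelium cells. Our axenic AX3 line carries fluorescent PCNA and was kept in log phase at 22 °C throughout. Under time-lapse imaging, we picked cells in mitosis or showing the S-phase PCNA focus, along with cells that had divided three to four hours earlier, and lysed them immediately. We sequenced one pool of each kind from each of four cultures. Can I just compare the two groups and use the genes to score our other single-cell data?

Yes, the direct comparison is right. Choosing samples by visible division causes trouble after cold-shock release, when the first cycle poorly reproduces normal M/S expression and the transcripts have moved on by the time cell counts rise. That design calls for the hours before the second division. Your cells stayed at 22 °C, with each one's stage observed at picking, so there is no recovery cycle to avoid.

1. Check library depth, mapping rate and the number of detected genes. Inspect a principal component plot for failed libraries or swapped labels.

2. Filter out genes with too few counts, for example with filterByExpr in edgeR, and normalize the libraries with TMM.

3. Fit the design ~ culture + stage, with the three-to-four-hour G2 pools as the reference. This preserves the pairing and treats the four cultures as your replicates.

4. Estimate dispersions and test the stage coefficient with a quasi-likelihood test. Keep genes higher in M/S at a false discovery rate below 0.05. If you want a minimum fold change, choose it before viewing the list.

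5. Confirm that the leading genes change in the same direction in every culture. Look for replication, mitosis and cytokinesis functions, and recheck labels and library quality if ribosomal protein genes dominate.

6. Log-normalize your other single-cell data, standardize each signature gene across cells, and average those values within each cell. Check that the score does not simply follow sequencing depth.

7. Validate the score on newly picked, reporter-staged cells that played no part in gene selection, and use those cells to set any cutoff.

Report the result as M/S-like expression. Late-G2 cells may already express many of these genes, so the share of high scorers can exceed the share actually in mitosis or S phase.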